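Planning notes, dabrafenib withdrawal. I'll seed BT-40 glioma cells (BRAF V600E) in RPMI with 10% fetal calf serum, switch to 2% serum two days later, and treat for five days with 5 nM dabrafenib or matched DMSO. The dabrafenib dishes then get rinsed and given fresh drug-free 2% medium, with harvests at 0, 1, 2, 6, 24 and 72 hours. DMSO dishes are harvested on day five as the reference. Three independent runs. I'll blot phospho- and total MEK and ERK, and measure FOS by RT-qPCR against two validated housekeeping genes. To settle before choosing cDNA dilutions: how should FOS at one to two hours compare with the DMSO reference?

Let's start with what five days of dabrafenib does to the pathway. In the DMSO dishes, BRAF V600E drives ERK continuously, but ERK also induces its own brakes, including DUSP phosphatases and Sprouty proteins, and FOS settles at a restrained steady level. Under drug, ERK output falls and those brakes decay. When we rinse out a reversible inhibitor, signalling returns before they can be rebuilt. FOS is an immediate early gene that responds strongly to such a step up, so we expect an overshoot.

Could the handling produce that by itself? Rinsing and fresh serum can induce FOS, and our reference dishes get neither. To explain the whole overshoot, though, a change into just 2% serum would have to rival the release of a constitutively active oncogene into cells with depleted feedback. It may add to the peak, but it is unlikely to be the main driver, and it pushes in the same direction. If we want to apportion the effect, we can rinse one spare DMSO dish into fresh medium and one treated dish back into dabrafenib, harvesting both at an hour.

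We might also wonder whether retained drug will delay the response. It would have to keep most BRAF inhibited for two hours. Starting from only 5 nM, with rinsing and a large drug-free volume, a modest lag is more plausible, and our phospho-MEK blot will show it.

So we should expect FOS above the DMSO reference at one to two hours, as a rough estimate by severalfold and possibly tenfold or more. It should start below the reference at time zero and fall back towards it over six to 24 hours. We can use one common cDNA dilution, checking it on the zero and one-hour samples so that both extremes, perhaps a hundredfold apart, lie within the linear range.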